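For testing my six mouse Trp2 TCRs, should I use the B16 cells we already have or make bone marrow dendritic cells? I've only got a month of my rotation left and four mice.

Use the B16. They express Trp2 naturally, so they test real tumor recognition, and you avoid a week of dendritic cell culture. Assuming these are the usual H-2Kb-restricted Trp2 180-188 TCRs, the catch is B16's very low resting MHC I, which IFN-γ fixes.

- This week, make virus and confirm that Kb rises after 24 to 48 hours in 10 to 20 ng/mL mouse IFN-γ. Human IFN-γ won't work.
- In week two, activate T cells from one spleen with anti-CD3/CD28 and IL-2, then transduce about 24 hours later. That should cover all six TCRs and a mock control.
- Five to seven days after activation, plate 50,000 T cells with 50,000 washed B16 per well in a 96-well plate. Compare untreated, IFN-γ-treated, and treated cells pulsed with 1 µM peptide, plus T cells alone. Read CD107a and intracellular IFN-γ at five hours, gating on transduced CD8 cells.
- Repeat with a second mouse in week three, leaving two mice and a week spare.

To rank avidity, titrate peptide on EL4 cells or spare C57BL/6 splenocytes, so freeze the leftovers from your first spleen. They're also your fallback if the B16 misbehave. Dendritic cells are mainly worthwhile for studying priming or cross-presentation, and you can freeze marrow from the same mice in case someone wants that later.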